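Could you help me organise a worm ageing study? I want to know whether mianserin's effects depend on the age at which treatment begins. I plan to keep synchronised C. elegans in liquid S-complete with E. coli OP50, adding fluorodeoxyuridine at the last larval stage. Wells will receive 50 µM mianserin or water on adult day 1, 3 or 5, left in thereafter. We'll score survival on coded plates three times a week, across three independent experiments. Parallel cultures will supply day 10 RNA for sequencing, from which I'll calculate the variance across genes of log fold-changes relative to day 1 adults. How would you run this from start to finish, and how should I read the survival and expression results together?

I first check whether the methods suit the material. The liquid lifespan assay was developed for these worms and relies on visible movement and suppressed progeny, both of which you have. Standard RNA extraction assumes easily lysed cells, so I'd break the cuticle by bead beating. Expression comparisons also assume similar tissue composition. Germline decline could contribute substantially here, which limits somatic claims but still permits a whole-animal comparison.

I'd seed roughly ten L1s per well at 20 °C with equal OP50, add about 120 µM FUDR at L4, and randomise wells to mianserin or matched water at each start day. I'd aerate and feed consistently, score movement until all die, and compare survival accounting for well and experiment. From each experiment, I'd collect washed, live worms before dosing on day 1 and from every arm on day 10, prepare poly(A) libraries together, and calculate variance on one well-expressed gene set.

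If earlier treatment gives both longer survival and lower variance, I'd conclude that benefit depends on the schedule and tracks a younger-looking transcriptome, without proving causation. Day 10 samples have had nine, seven or five days of drug, so attributing the difference to age itself needs equal-length exposures too. Longer survival without lower variance would mean this measure misses the benefit.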